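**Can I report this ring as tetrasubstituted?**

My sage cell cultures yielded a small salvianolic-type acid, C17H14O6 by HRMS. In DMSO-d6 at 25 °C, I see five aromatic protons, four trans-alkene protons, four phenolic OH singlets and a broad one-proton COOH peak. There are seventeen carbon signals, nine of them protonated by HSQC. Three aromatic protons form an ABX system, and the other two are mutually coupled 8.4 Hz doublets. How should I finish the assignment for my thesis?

**Best answer**

Yes, you can, and your present sample conditions are fine for finishing the job.

The time to hesitate with this family is when the assignments fall short of the formula or a splitting has no partner. Some of these acids have aromatic or oxymethine signals so broad in DMSO-d6 that they go unnoticed, and a trisubstituted ring then passes for a tetrasubstituted one. That calls for a recount after a few microlitres of D2O, followed by warm two-dimensional spectra if gaps remain.

Your list already contains all fourteen hydrogens, though. Nine are on carbon, and you have actually observed the other five as OH and COOH. Your carbon count is complete too. Another ring proton would exceed the formula, so those extra experiments have nothing to recover.

I would write it up in this order:

1. Tabulate the integrals relative to a sharp one-proton signal, and attach each C–H proton to its carbon using your HSQC.
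2. Assign the ABX system to one ring. Couplings of roughly 8 Hz, 2 Hz, and both together identify 1,2,4-trisubstitution.
3. Assign the 8.4 Hz doublets to neighbouring positions on the other ring, which makes it 1,2,3,4-tetrasubstituted.
4. Sort the alkene protons into two pairs by their couplings of about 16 Hz, using COSY if the values are too similar.
5. Run an ordinary room-temperature HMBC. Correlations from the alkene protons to the ring and carboxyl carbons will connect the pieces, and those from the aromatic protons will help place the oxygen-bearing carbons.

Check that your final structure uses all seventeen carbons and six oxygens and gives every coupling a partner. Include the OH and COOH signals in the thesis table so that your examiner can follow the hydrogen balance.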